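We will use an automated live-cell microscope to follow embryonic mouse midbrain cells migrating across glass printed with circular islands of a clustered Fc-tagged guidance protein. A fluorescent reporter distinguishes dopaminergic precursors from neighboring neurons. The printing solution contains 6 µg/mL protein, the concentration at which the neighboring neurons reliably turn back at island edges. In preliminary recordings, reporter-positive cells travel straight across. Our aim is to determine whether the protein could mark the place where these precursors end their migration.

The printing concentration was chosen by watching a different population turn away. Arrest can require more protein than repulsion, on islands as on stripes, so precursors might detect this coating and still cross it.

The main condition will therefore be 30 µg/mL, five times the present concentration, with 6 µg/mL islands imaged in the same session. Each will be paired with Fc-only islands of equal molarity and antibody concentration.

For each population separately, we will divide soma counts by the area on or off the islands and compute D_on/(D_on + D_off). We will adopt a dose that puts precursors above 0.5 and their neighbors below it, if one does so while controls remain near 0.5. Tracks will show whether precursors actually halt after entry, because accumulation could also reflect attraction or adhesion.

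If precursors remain uniform, we will compare a downstream signal of the receptor on and off the islands. A difference will justify more protein. Evidence for the fivefold margin is limited, so any negative conclusion will name the concentrations tested.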